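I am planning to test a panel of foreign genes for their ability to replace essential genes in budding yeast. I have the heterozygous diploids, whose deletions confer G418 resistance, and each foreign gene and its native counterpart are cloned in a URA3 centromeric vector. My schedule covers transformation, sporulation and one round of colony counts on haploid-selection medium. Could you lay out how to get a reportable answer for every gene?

Add time to dissect tetrads for at least half the panel. Plating alone can miss something like one real complementation in three. Background colonies may conceal weak rescue, although the cause is unsettled and even native genes sometimes look negative.

1. Plate every construct next to its native gene and empty vector. Accept an obvious excess of colonies once you have shown that they depend on the plasmid.
2. Dissect everything negative or doubtful, together with both controls. This step matters most. Do it even where the native control plated well, since that only demonstrates detection of strong rescue.
3. Use the same diploids and place the spores on nonselective medium, so that all four can be scored. Give slow colonies about a week.
4. Count survivors per tetrad. Empty vector should yield no more than two. Rescue yields some tetrads with three or four, and three is enough because some spores receive no plasmid.
5. Replica-plate to G418, uracil dropout and 5-FOA. A rescued spore grows on the first two and fails on the last, showing that it carries the deletion and needs the plasmid.
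6. Begin with twenty tetrads and keep going until you have about fifteen G418-sensitive, Ura+ spores. Roughly as many deletion spores will have received the plasmid.
7. Report "complements" when rescued spores recur, adding "partial" if they are consistently smaller than those rescued by the native gene. Report "does not complement" when sufficient dissection finds none and the native gene rescues. Leave the gene unresolved if the native control fails in tetrads or empty-vector deletion spores live.

List plating and dissection in separate columns. The miss rate rests on little evidence and other labs report mixed outcomes, so use those columns to check yours. Plating's false-positive rate is also poorly known. Finally, even a tetrad negative may reflect expression, localization or codon usage rather than a different function.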